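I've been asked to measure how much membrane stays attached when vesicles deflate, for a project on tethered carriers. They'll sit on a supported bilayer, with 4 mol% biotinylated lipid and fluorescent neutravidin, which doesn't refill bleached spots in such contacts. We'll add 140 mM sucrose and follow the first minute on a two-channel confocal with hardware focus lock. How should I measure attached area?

The obvious worry is focus drift during the addition, but the lock covers that.

What bothers me more is borrowing a property measured in peace for a moment of strain. If a response needs pressure, a test without pressure will report that it doesn't exist. Grey mould's antioxidant genes can look dispensable on detached tomato leaves yet matter on other hosts, possibly because those fight back harder.

My easy host is the bleach test. Believing it, I'd expect neutravidin to stay everywhere, dismiss its pattern as uninformative and just trace the outline. That would count lifted membrane as attached.

In fact, blisters pull on the bonds and herd them, still joined, into the remaining contact, as thermal jostling never could. My crowded layer should develop small, dark holes near its margin. So I'll record both lipid and linker from the first seconds, confirm that holes coincide with domes, and measure only the bright area. I'll redraw the outline in each frame, because the patch expands, and check that total background-subtracted linker signal holds steady.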